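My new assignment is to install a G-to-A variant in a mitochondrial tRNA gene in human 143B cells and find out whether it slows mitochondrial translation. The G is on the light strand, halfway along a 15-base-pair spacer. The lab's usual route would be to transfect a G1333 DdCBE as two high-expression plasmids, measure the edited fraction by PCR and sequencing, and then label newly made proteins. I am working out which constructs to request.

Editing percentages depend on how the editor is assembled and expressed, as well as on the site. In mouse 3T3 cells, a central cytosine edits better with G1333-C on the TALE binding the opposite strand. The preference might arise from how the enzyme faces the helix or from how the linkers constrain its halves. My cytosine is on the heavy strand, so G1333-C goes on the light-strand TALE. To see whether human cells agree, I will sequence both orientations a week after transfection.

Strong expression also drives stray edits throughout 3T3 mitochondrial DNA. Here those could impair translation while escaping my PCR. I will therefore link the better pair with T2A and add the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal, anticipating near-background off-targets and two- to threefold less target editing.

I will compare both versions with untreated cells across the whole mitochondrial genome, switching if mean and worst-site off-target editing drop. Low target editing would call for at least four weeks of stable expression and resequencing. I am requesting both orientations and the T2A–ribozyme backbone.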